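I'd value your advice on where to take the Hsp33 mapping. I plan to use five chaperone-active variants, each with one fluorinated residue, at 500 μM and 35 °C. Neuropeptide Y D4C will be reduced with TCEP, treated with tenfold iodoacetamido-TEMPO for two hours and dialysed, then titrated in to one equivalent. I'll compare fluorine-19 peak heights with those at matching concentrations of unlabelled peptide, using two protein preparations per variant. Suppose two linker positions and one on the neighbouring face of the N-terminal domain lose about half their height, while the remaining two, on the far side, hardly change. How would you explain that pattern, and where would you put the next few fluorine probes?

My first reading is that the peptide binds a surface formed by the linker and the adjacent N-terminal face. Nitroxide broadening falls with the sixth power of distance, so those three fluorines probably spend time within roughly 15 Å of the tag.

Could TEMPO simply be changing the affinity? It adds a little hydrophobicity, but at 500 μM of each partner, binding in the low micromolar range stays near saturation even after a severalfold change. To halve the peaks through altered occupancy, binding itself would have to broaden them strongly, which your unlabelled titration would reveal. Aggregation or slower tumbling would also dim the far-side probes, and those hold steady. A modest affinity change would mainly scale the effect without moving it.

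So I would stay with proximity, remembering that you are locating the peptide's residue 4 region. Put one new probe between the responsive linker and N-terminal sites, two just beyond the patch to find its edges, and one towards the linker's C-terminal end, favouring exposed aromatic positions that preserve chaperone activity.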